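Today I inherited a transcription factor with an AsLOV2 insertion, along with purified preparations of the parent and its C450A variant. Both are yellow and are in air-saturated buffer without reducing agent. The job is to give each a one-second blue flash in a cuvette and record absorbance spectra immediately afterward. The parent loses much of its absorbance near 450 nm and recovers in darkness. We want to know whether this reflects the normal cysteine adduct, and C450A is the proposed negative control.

Is C450A good enough for this? Cysteine mutants can mislead when a switch spends hours under light in cells and a reporter accumulates. There, substantial signaling can persist without an adduct, perhaps through flavin photoreduction, and Q513L is the better first choice. Even that varies between labs and needs checking in each construct.

My measurement is a spectrum taken straight after a one-second flash. Nothing accumulates downstream, and I am asking about the adduct itself. Removing the cysteine eliminates exactly that chemistry. Q513L keeps the cysteine and can still form the adduct, so it would be the wrong negative control here.

I will go ahead with C450A. I will blank against buffer, match the samples by flavin absorbance, and record each before the flash, immediately after it and during recovery. Then I will subtract each dark spectrum from its lit spectrum. Reversible loss near 450 nm with a gain near 390 nm in the parent, and no such change in C450A, will support the normal adduct assignment.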